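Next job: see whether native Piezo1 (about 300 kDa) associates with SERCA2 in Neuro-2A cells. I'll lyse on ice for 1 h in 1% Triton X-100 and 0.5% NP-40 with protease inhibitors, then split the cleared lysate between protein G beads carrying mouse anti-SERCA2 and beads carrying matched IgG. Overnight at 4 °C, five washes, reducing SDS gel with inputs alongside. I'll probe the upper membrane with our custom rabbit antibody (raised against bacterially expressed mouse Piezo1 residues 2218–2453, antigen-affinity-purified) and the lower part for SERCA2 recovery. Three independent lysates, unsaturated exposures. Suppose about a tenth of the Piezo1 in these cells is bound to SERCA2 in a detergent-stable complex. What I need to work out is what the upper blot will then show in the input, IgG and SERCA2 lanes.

A detergent-stable complex should survive lysis and washing, so Piezo1 will come down in proportion to SERCA2 recovery. If I capture roughly half the SERCA2, that brings about 5% of the Piezo1 in that aliquot with it.

Could the custom antibody be seeing something else? An impostor would have to run near 300 kDa, be recognized by an antibody affinity-purified on a Piezo1 fragment, and precipitate with SERCA2 but not IgG. That is an unlikely combination, and nothing here points to it. SERCA2 itself runs near 110 kDa and reduced antibody chains near 50 and 25 kDa, all well below the region of interest. Nonspecific sticking to the beads would show in the IgG lane.

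I therefore expect a Piezo1 band at about 300 kDa in the input, little or nothing in the IgG lane, and a band at the same height in the SERCA2 lane in all three lysates. That band will hold at most a tenth of the starting Piezo1, making it roughly comparable to a 5% input if I load the whole eluate.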